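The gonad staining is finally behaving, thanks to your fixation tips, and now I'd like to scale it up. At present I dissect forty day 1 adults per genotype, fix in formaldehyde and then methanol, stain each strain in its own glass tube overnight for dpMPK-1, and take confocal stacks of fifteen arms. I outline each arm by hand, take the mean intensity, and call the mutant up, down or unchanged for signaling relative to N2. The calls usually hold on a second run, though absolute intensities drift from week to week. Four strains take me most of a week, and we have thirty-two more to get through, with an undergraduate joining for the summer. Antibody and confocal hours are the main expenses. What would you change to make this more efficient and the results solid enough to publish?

The biggest improvement would be to put marked control worms in every tube, because your current design confounds genotype with tube-to-tube staining differences.

1. Choose a control with a germline marker that survives fixation, such as tagged histone, and confirm that its dpMPK-1 matches N2. Dissect and stain it with each mutant, then normalize within the tube.

2. Replace whole-arm outlines with a wide Fiji line from distal tip to oocytes. Score background-subtracted early pachytene, midpachytene, loop and proximal oocyte signals separately, since a mean can hide opposing changes or ectopic activation. Try this on your existing stacks first.

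3. Titrate the antibody, use 50 to 100 µl per tube, and reserve one lot. Check specificity once with mpk-1 loss of function.

4. Screen about eight strains per batch, dissecting twenty mutants plus controls and imaging ten arms of each. Use widefield if it reproduces your known calls, or otherwise a few confocal planes at fixed, unsaturated settings.

5. Confirm hits, borderline strains and important negatives on three independent days. Report ratios with confidence intervals, treating each day as the replicate.

6. Describe calls as regional dpMPK-1 changes, since extra loop signal can occur even when output is reduced. Before claiming altered signaling, cross key hits into weak mpk-1 and activated let-60 backgrounds and compare oocyte size at 20 and 25°C. Enhancing mpk-1 and suppressing let-60 indicates reduced output for oocyte growth, and the reverse indicates an increase.

7. Have the undergraduate begin with synchronization and tracing coded images, then repeat your four known strains as a benchmark.

Keep age after L4 consistent and dissections under about five minutes, because the phospho-signal is labile before fixation.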